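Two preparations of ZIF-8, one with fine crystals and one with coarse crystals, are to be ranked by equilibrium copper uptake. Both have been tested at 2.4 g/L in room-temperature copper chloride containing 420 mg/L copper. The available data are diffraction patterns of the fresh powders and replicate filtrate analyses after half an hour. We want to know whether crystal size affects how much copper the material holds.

Rank the preparations only after following each to a steady late concentration. ZIF-8 may shed some of its initially bound copper as its structure changes, even when sorbent is plentiful. At loadings like ours, a repeatable half-hour uptake can subsequently shrink by around a fifth to a quarter. An early ranking could thus reflect only which powder transforms sooner. The evidence from different groups is inconsistent, so check both powders instead of applying a correction.

1. Collect and immediately filter triplicates at 5, 10, 20, 30, 45, 60, 75, 90 and 120 minutes, plus 6 and 24 hours.
2. Graph dissolved copper, treating an upturn larger than replicate scatter as release.
3. Multiply each drop from the starting concentration by volume over initial sorbent mass to obtain uptake.
4. Compare the powders where several consecutive late values are indistinguishable. List temporary maxima separately, and omit pseudo-second-order fits for declining curves.
5. Weigh the recovered solids, repeat the diffraction, and digest them to account for copper and zinc. Wherever the structure has changed, assign the capacity to the conversion product.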